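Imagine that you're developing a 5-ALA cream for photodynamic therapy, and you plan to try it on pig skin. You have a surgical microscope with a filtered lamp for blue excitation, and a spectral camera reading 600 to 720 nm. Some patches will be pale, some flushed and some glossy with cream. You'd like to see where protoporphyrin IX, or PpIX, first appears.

You'll be tempted to tell the computer that background only falls with wavelength, since autofluorescence does. Resist that. On the Pentero with Blue 400 it sometimes climbs, and your lamp deserves the same cheap allowance, or you'll probably underestimate the earliest signal. Fit PpIX and photoproduct spectra plus a line whose slope can be positive or negative.

And because blood makes PpIX harder to detect, flushed and pale skin can't share a concentration cutoff. Calculate each pixel's 99.99% confidence interval from its own fit, and call PpIX present when the whole interval lies above zero.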